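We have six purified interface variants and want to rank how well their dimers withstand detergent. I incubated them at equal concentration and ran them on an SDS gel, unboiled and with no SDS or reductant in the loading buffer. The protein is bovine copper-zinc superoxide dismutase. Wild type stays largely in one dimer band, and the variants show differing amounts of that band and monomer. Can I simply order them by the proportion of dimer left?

Yes, that ordering suits your question. Surviving dimer can be misleading with human G6PD, where active enzyme mostly dissociates on such gels and impaired structural NADP+ binding can leave a persistent, slow, dysfunctional dimer. Even there, results vary among labs and need checking against activity. Your protein is superoxide dismutase, which has no structural NADP+ site, so that cause is absent and you can use ordinary densitometry.

1. Prepare all proteins with the same metal loading, concentration, buffer, incubation time and temperature. Matching these matters most, because metal content and dilution can affect dissociation independently of your substitutions.
2. Put wild type on every gel, and keep the running conditions constant. Add a boiled, reduced sample to help locate the monomer, leaving an empty lane beside it so that reductant does not spread into your test samples.
3. Use a short dilution series to make sure that both bands fall within the linear range of your stain and imager.
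4. Box the dimer and monomer in each lane and subtract local background. Calculate the retained fraction as dimer / (dimer + monomer).
5. Repeat the experiment independently at least three times. Compare the variants with wild type by one-way ANOVA followed by Dunnett's test.
6. List the variants from highest to lowest mean retained fraction, with the spread for each. The highest is the most resistant under these conditions. Avoid claiming an order between neighbors whose difference is within run-to-run variation.
7. Run each variant boiled in SDS, with and without reductant, to check that it is intact and that the dimer is not held together by an unwanted disulfide between subunits.

Report the result as resistance to dissociation during electrophoresis. If you later want to make claims about catalysis or assembly in solution, add an activity assay or size-exclusion chromatography.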